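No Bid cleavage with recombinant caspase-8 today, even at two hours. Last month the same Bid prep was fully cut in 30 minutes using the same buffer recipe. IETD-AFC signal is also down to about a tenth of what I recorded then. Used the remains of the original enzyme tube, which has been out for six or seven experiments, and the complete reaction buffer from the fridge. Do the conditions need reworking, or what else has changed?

My best bet is that the caspase-8 has lost activity, either because the DTT in the stored buffer has oxidized or because the enzyme has been thawed too often. The IETD-AFC drop points away from Bid, and I wouldn't rework conditions that were fine last month.

- Suspect the buffer first if it has spent weeks in the fridge with DTT already added. Caspases need a reduced catalytic cysteine, so make fresh buffer and add 10 mM DTT just before use, from powder or a frozen single-use aliquot.
- The enzyme is a close second. Six or seven rounds of thawing and sitting on ice can cost much of its activity, especially in a dilute stock. That damage needs a new tube.

You can separate these in about an hour with IETD-AFC. Test the old enzyme in old and fresh buffer, and do the same with an untouched aliquot if you have one. Preincubate for 15 minutes, add substrate to 50 µM or your previous concentration, and compare initial slopes over 30 minutes at 37 °C. Include a no-enzyme blank and keep last month's reader settings.

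If fresh buffer restores the rate, carry on with that. If only new enzyme works, discard the old tube. Partial rescue suggests that both have deteriorated. If fresh buffer doesn't help and you have no spare enzyme, order more, since compensating for a tenfold loss will be hard to reproduce. Should new enzyme also look weak in fresh buffer, check that the pH is around 7.2 to 7.4 and try fresh IETD-AFC.

Once the rate is back, repeat the Bid digest with samples at 0, 15, 30 and 60 minutes. Store the enzyme in single-use aliquots at -80 °C and the buffer without DTT, and run a quick IETD-AFC check before committing more Bid.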